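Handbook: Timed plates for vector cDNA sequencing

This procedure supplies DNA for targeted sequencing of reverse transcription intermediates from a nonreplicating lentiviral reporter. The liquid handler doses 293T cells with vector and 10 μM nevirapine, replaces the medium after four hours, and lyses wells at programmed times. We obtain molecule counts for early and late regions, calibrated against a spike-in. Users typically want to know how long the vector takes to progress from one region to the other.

Do not accept the robot's medium change timestamp as the start of synthesis. Inhibition can outlast this treatment by hours, and the wait would be misread as slow copying. Plan for counts that initially stay level or creep upward, especially in late regions. Qualify each program as follows.

1. Assign wells to no drug, temporary drug and drug throughout. Give all three identical pipetting. Without the third group, leakage through the block can pass for a restart.

2. Collect at the medium change, at hourly intervals and on the next day. Quantify both regions. The distant point shows whether missing molecules eventually appear.

3. After spike-in correction, divide by a single untreated reference. Compare the slope following removal with the opening slope in untreated wells. Turn off scaling to each series' maximum, which makes poor recovery look complete.

4. Repeat with different doses, holding times and rinse counts. Benefit from rinsing points toward carryover. The relative rate at concentration C is roughly 1/(1 + C/K), with K around 0.1 μM, so a residual 1 μM would slow synthesis about elevenfold. A deficit that widens with holding time points toward loss of competent particles. Allow for losing around two thirds over four hours.

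5. Check any kinetic fit specifically against the points after removal. Even a model containing decay can run too high if it assumes immediate release. In that case, add a recovery delay or a permanently stalled fraction, and validate it on a holding schedule excluded from the fit.

6. Approve the program for synchronized timing only if these checks demonstrate prompt resumption. Fluorescent cells several days later do not qualify it, since they reveal nothing about the first hours.

This precaution rests on limited evidence from high-dose nevirapine removed by medium exchange, and the mechanism is unknown. Gentler dosing, thorough rinsing, other inhibitors or other cells may recover faster, which these steps will reveal.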